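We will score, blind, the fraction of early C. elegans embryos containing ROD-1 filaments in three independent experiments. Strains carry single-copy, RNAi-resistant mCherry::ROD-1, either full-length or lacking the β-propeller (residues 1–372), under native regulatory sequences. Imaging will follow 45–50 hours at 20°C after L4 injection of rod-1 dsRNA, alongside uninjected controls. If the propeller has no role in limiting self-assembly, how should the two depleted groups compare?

If the propeller does not limit self-assembly, the two depleted groups should have similar fractions of embryos with filaments, probably both near zero. A reproducible excess in the deletion strain would indicate that the propeller normally restrains assembly.

That reading could be undone if mCherry itself made the truncated protein stick together. However, mCherry is essentially monomeric, and single-copy expression under native regulation avoids the high concentrations that favour tag-driven clumping. Both proteins also carry the same tag, so the full-length strain shows what mCherry does to ROD-1 after the same depletion. To create a false difference, the tag would have to build filaments only when the propeller was absent, even though the propeller had no influence on assembly. Nothing here makes that likely.

The straightforward reading therefore holds. With no restraining role for the propeller, we expect similarly low filament frequencies in both depleted strains across all three experiments, and we will take a consistent increase in the deletion strain as evidence against that hypothesis.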